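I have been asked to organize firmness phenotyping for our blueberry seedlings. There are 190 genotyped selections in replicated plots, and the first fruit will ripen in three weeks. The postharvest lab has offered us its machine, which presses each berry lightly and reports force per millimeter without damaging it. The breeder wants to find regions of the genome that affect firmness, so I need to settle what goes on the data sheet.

Each reading arises from deforming a whole berry, so skin, flesh, size and turgor may all contribute to it. A precise number can therefore be a poor genetic trait. In strawberry, trained people scoring skin and flesh separately can capture much more genetic signal than compression does. That evidence is thin, and I cannot assume it holds in blueberry, so I will collect both kinds of data.

I will train the assessors together on two nine-point scales, one for skin strength and one for flesh firmness. On picking day, each berry goes through the machine before anyone rubs or squeezes it. For each trait, I will fit genotype as fixed, with date and assessor as random, to get adjusted means.

Then I will compare heritability, H² = Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate number. I will also correlate genomic predictions with held-out means across about 100 random 80:20 splits. Both hand scores stay primary unless the machine matches them on both counts. Merely correlating with them will not do.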